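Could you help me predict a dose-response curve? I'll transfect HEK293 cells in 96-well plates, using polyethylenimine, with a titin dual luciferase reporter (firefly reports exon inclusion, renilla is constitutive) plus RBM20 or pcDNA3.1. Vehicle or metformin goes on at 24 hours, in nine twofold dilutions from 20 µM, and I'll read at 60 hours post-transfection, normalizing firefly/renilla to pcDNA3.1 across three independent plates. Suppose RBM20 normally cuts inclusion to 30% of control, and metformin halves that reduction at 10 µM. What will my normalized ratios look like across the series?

With pcDNA3.1 set to 1, RBM20 plus vehicle gives 0.30, and halving that 0.70 reduction gives 0.65 at 10 µM. Metformin could affect luciferase expression generally, but normalizing to pcDNA3.1 at the same dose cancels shared effects. One point doesn't fix the slope or ceiling, so I'll assume a Hill slope of 1 and full reversal at saturation: ratio = 0.30 + 0.70 × C/(C + 10), with C in µM.

From 0.078 µM up to 20 µM, expect roughly 0.31, 0.31, 0.32, 0.34, 0.38, 0.44, 0.53, 0.65 and 0.77. The lowest three or four doses will resemble vehicle, and the curve will still be climbing at your top dose.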